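A drug that touches two processes will have both effects reported under the name of the one it was bought to block.

Cell biologists use bafilomycin to halt digestion in lysosomes, the cell's recycling compartments, and see which proteins pile up there. But it also deacidifies the Golgi, a sorting station upstream. Long treatment probably traps some cargo there, making delivery to lysosomes look smaller than it is.

Physiologists risk the opposite error with isradipine. It stops calcium waves in the funnel draining the mouse kidney, apparently showing the importance of L-type channels. Since it also inhibits T-type channels, the L-type share is possibly exaggerated.

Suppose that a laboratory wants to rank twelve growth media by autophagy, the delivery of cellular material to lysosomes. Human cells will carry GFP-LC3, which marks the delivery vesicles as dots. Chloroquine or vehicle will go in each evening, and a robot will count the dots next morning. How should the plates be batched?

Batching depends on whether overnight exposure is sound. Chloroquine, like bafilomycin, reaches beyond lysosomes, and the marker can decorate other membranes. As with isradipine, the suspected error is an overestimate: unrelated dots would count as autophagy and might reorder the ranking.

The laboratory should first run a time course, from half an hour to overnight, in every medium. Beside normal cells should sit cells with the same marker that cannot build the vesicles, such as an ATG13 knockout. Treatment must last long enough to impair lysosomes and raise normal cells' counts, yet end before the knockout's counts shift from vehicle, even if digestion is only partly blocked. Each batch should then be fixed at that one time.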